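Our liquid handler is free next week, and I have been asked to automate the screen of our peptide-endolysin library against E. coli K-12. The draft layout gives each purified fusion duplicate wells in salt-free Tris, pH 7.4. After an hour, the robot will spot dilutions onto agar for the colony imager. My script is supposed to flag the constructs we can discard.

This layout could flag good enzymes for disposal, however accurately the imager counts. A fusion that is silent in pH 7.4 Tris may kill after a buffer swap or a small rise in pH. I will give each construct four conditions: 20 mM Tris and HEPES, each at pH 7.4 and 8.0, measured at 37°C. The robot will neutralize and spot at 0, 1, 3, 6 and 12 hours. My script will compute log10(control CFU/treated CFU) against matched, surviving storage-buffer controls and flag only constructs that are negative throughout.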